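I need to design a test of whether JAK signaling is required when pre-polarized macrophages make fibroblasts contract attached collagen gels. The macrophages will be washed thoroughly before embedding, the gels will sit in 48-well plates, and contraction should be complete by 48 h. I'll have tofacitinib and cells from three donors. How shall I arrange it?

Carryover of polarizing cytokines comes to mind first, but the washes address that. The harder choice is where to interrupt a chain of events whose outcome appears long after it starts. Different links can need different signals, so one entry time may miss a real dependence.

With monocytes in place of macrophages, 1 µM tofacitinib largely stops contraction when added at 24 h and fails at 0 h, while TGF-β receptor inhibition does the opposite. That early failure is unexplained, so I can only suspect it here. Still, dosing at casting might falsely clear JAK, and borrowing the 24 h time might too, since my faster gels could already be contracting.

I'll first scan untreated gels every few hours to find the onset. Then I'll give separate triplicates 1 µM tofacitinib at 0 h or at roughly one third or two thirds of that lag, counting the gel in the volume. Later arms will remain drug-free until their turn and keep their medium, with matched vehicle throughout. I'll accept a negative only if every timing fails and parallel gels show that phospho-STAT3 is suppressed.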